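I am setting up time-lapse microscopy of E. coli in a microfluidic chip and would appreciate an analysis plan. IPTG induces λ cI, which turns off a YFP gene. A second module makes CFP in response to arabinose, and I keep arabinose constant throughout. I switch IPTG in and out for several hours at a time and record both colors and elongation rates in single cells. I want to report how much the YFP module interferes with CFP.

The usual approach treats YFP-dark periods as unloaded and attributes any CFP change to the cost of making YFP. Its flaw is that your dark cells are making the most cI, which can lower expression even from a module with no designed cI target.

First label each period by its expected repressor level. IPTG means high cI and provisionally lower CFP, while washout means falling cI and possibly higher CFP despite rising YFP. Use settled periods, since both repressor and reporters take time to dilute.

For each independent run, divide mean background-corrected CFP intensity in YFP-on periods by that in YFP-off periods. A ratio above one suggests repressor-associated suppression, and one below one suggests burden. A ratio near one leaves cancellation possible. Check elongation rates too, because growth changes reporter dilution.

Then repeat with IPTG driving YFP directly. This also tests whether IPTG itself inhibits the arabinose module. If CFP no longer follows IPTG, the inverter is implicated, although burden is unmatched and off-target binding remains unproven. Evidence for this effect comes from few constructs, so report your own measured size.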